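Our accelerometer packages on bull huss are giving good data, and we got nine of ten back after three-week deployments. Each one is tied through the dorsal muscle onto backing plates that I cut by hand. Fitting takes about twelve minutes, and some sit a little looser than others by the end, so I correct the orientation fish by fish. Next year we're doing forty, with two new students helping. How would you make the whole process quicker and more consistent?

I'd replace the hand-cut plates with identical machined or printed ones and use a matching needle guide, since consistent hole spacing should improve both speed and fit.

- Make two or three sizes, with rounded edges and thin silicone padding, and pack a pre-threaded kit for each fish.
- Replace knots with crimps, closed over a removable spacer to standardise tension and allow for swelling. Keep your proven release arrangement.
- Use an irrigated cradle, and hold each fitted fish level for ten seconds as an orientation reference. Script the correction, using resting periods to track later loosening.
- Have both students practise on carcasses until their fits match yours, then give everyone fixed roles.

Try the kit on three or four fish first, checking tightness and skin condition where possible, before making all forty.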